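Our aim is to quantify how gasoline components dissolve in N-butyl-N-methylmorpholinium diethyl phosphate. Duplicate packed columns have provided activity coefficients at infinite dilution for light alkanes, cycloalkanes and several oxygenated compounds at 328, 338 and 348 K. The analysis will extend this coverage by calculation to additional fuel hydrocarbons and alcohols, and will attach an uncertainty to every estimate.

Three sets of COSMO-RS inputs will be built, one each for BP-SVP-AM1, BP-TZVP and BP-TZVPD-FINE. The first will use AM1 structures with BP/SVP COSMO single points. Where cation and anion count as separate components, we will confirm that predictions have been halved once, since a basis error could change the winner.

The central decision is which level serves which chemical class. Computational expense is a poor guide in diethyl phosphate liquids. Our hydrocarbon default is therefore the cheapest, BP-SVP-AM1, whose shortfall is normally smaller than that of BP-TZVP. FINE tends to be high by about a factor of ten for alkanes and about five for cycloalkanes. It will be the default only for alcohols, ketones and ethers, where it usually performs best.

These defaults may not transfer, as agreement among laboratories is uneven. We will check them by tabulating the mean and root mean square of ln(predicted/measured) for every class and level. The lowest root mean square will determine the choice and supply its uncertainty, which may be around twofold for hydrocarbons.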